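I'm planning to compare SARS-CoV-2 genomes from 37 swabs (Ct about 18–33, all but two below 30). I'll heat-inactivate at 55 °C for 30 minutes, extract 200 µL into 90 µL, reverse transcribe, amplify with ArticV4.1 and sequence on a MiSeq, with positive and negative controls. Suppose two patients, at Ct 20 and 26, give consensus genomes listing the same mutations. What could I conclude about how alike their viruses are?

The six-cycle gap catches my eye first, because it means roughly 60-fold less template in the second swab. If that sample lost amplicons, differences could sit unseen in the gaps. But Ct 26 typically still means roughly hundreds to thousands of genome copies per reaction, which is comfortable for ArticV4.1. Dropout usually becomes troublesome around Ct 30 and above, and 30 minutes at 55 °C should leave plenty of RNA long enough for 400-base amplicons. I'd expect both genomes to be nearly complete, and matching mutation lists fit that, since large gaps would tend to remove entries from one list.

With your controls behaving, you could conclude that the two patients' dominant viruses are identical at every position called in both, which should be almost the whole genome. They belong to the same lineage and are very closely related, though their minority variants may differ. Since the virus accumulates only about two substitutions a month, that fits direct transmission, a shared source or separate infections with a locally common genotype.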